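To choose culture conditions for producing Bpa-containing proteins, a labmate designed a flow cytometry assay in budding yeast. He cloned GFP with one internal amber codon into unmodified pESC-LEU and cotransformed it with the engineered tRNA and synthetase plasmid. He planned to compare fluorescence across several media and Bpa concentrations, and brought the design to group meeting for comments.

He should rebuild the reporter before optimizing media. A leucine tRNA gene, beginning 463 nucleotides upstream of this vector's LEU2 coding sequence, reportedly cuts Bpa incorporation substantially, whatever instrument reads the outcome. His fluorescence could therefore reflect a backbone limitation.

Starting from empty vector, he should verify that the HpaI and SfoI sites are unique, remove the intervening piece and religate. After checking the junction and leucine-independent growth, he can reinsert the reporter. Since the evidence is merely qualitative, he should run both versions with and without Bpa. Any substitute LEU2 vector needs checking for the same gene.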